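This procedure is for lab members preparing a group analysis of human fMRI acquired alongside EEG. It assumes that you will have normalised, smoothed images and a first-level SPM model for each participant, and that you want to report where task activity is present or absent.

1. Overlay first-level and group masks on anatomy, because SPM can discard dark cortex, leaving it untested and apparently inactive.
2. Examine everyone's mean image for matching dark patches, because one participant can remove a region.
3. If usable cortex is excluded, multiply each person's volumes by the grand mean image divided by their own mean, guarding against near-zero denominators. This brings them to average brightness and is workable, though not established as better than adjusting the mask.
4. Refit and recheck coverage, because shared darkening persists.
5. Report only on tested cortex, and label regions without usable signal as not assessable.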